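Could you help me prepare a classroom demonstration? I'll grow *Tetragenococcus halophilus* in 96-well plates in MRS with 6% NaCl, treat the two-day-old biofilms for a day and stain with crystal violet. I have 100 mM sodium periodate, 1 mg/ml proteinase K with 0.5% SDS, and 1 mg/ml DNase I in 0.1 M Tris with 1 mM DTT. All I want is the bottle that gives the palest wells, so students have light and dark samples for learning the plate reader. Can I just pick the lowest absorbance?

Yes, rank them by absorbance. Trouble arises with these reagents when someone translates colour into the amount or composition of a biofilm. In this system, periodate and proteinase K with SDS deepen the stain, and that alone shows neither more biofilm nor a lack of sugars or proteins. Attributing a change to an enzyme also takes a control containing its complete buffer.

You, however, want the palest wells. Staining is your endpoint, and the ranking holds whichever ingredient or process produces the differences.

1. Inoculate replicate wells for each of the three bottles and for an untreated reference. Fill a few more with sterile medium as blanks, keeping all volumes equal.
2. Incubate the plate at 30°C for 48 hours without shaking.
3. Pipette 10 µl of the appropriate stock straight into each treatment well, and return the plate to the incubator for 24 hours.
4. Remove the liquid and gently wash away loose cells, handling every well alike.
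5. Apply crystal violet for your usual staining time, rinse off the excess and let the plate dry. Check that the contrast is easy to see.
6. Dissolve the bound dye in equal volumes of your usual solvent, and read the plate at your normal crystal violet wavelength.
7. Subtract the mean blank, average the replicates for each bottle and sort the averages from lowest to highest.

Expect the DNase I stock to give the lightest wells, with the other two at the dark end. That suits your lesson, because either of them can supply the strongly coloured samples. Take the bottle with the lowest average and prepare the class plates on the same schedule.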